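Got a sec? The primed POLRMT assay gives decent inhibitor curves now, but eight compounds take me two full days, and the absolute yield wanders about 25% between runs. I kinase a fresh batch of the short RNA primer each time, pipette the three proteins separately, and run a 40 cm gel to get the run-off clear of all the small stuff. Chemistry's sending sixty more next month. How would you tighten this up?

I'd stop running full curves on everything. Screen all sixty in duplicate at two concentrations, say 1 and 10 µM depending on the potencies so far, then titrate only the hits.

Separate protein additions and fresh labelings are the likeliest sources of drift. Make one master mix of POLRMT, TFAM, TFB2M and template from single-use aliquots, dispense it onto compounds in a PCR plate, and start and stop with a multichannel. Keep DMSO and preincubation constant, and stay in the linear time range. Label one primer batch for up to two weeks of work, keeping its molar concentration fixed as it decays.

Swap the 40 cm gel for a short denaturing one, around 10 to 15% depending on run-off length, since you only need one band clear of the small products. If gels still limit you, a molecular beacon readout is worth developing, though hits need checking for fluorescence interference.

Normalize to DMSO controls on each gel, and include a no-enzyme lane and a reference inhibitor. A labeled oligo in the stop buffer corrects for loading. The 25% drift matters little if the reference IC50 holds within about twofold.

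Before the sixty arrive, rerun two or three of your existing compounds in the new format to confirm that the potencies agree.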